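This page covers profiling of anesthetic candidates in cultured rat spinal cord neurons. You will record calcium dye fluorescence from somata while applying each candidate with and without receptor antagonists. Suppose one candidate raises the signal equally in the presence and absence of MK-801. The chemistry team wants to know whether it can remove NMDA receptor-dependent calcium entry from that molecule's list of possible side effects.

Check ⁴⁵Ca uptake first. Somatic recordings can overlook NMDA receptor influx in certain cultured neurons, which justifies a check even though this is not established for spinal cultures.

1. Confirm that 0.5 µM MK-801 blocks the response to 100 µM glutamate, so that a negative result is meaningful.
2. Image a concentration series, comparing percentages of baseline at one and five minutes. Block may appear only at some doses or times.
3. For each negative result, prepare vehicle, candidate, MK-801, and candidate-plus-MK-801 wells, allowing five minutes of pretreatment. The blocker needs its own control because it can lower basal uptake.
4. Add 1 µCi ⁴⁵CaCl₂ per four million cells with the candidate or vehicle, and allow ten minutes for tracer to accumulate.
5. Remove external tracer with ice-cold calcium-free medium containing 2 mM EGTA. Dissolve in 0.5 M NaOH and count by scintillation.
6. Subtract each matching control to isolate evoked uptake.
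7. Keep the side effect listed wherever MK-801 reduces either the somatic rise or evoked uptake. Where it reduces neither, tell the chemists that no NMDA receptor contribution is detectable at that concentration.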